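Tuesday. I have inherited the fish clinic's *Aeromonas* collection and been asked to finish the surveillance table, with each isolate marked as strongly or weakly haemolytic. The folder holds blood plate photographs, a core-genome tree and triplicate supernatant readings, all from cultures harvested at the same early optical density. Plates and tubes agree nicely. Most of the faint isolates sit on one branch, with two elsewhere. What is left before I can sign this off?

I need a denser harvest. In *Brachyspira hyodysenteriae*, some strains look weak on plates and at OD600 0.25, then match the strong reference at 0.55. My triplicates would all miss that. I don't know whether these isolates behave similarly, so I'll choose a later density from pilot growth curves and retest beside matched strong and weak controls, starting with the two strays and one branch member. Only those clearly below the reference both times get called weak. Any that catch up become strong, flagged as density dependent. Until retested, they remain unresolved.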